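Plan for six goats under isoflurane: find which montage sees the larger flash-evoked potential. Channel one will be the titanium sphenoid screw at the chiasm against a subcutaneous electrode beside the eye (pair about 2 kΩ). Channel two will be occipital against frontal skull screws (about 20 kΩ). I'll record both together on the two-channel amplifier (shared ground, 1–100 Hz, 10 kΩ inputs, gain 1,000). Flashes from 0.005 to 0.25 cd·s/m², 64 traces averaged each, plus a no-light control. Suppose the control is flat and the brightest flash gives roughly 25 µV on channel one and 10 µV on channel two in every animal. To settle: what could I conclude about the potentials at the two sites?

Let's draw each channel as a voltage source, the electrode impedance and the amplifier input in series. Unequal electrode impedances would hardly matter with megohm inputs, but ours are only 10 kΩ, so each channel is a substantial voltage divider. The fraction we record is the input impedance divided by the sum of input and electrode impedances.

Channel one keeps 10/(10 + 2), or about 83%. Channel two keeps 10/(10 + 20), or about 33%. That ratio is 2.5, exactly the ratio of 25 to 10 µV. Working backwards, both pairs would be seeing roughly 30 µV. The shared gain does not remove this bias, the flat control cannot reveal it, and it would repeat in every goat with similar electrodes.

We should treat that correction as rough. Electrode impedance varies with frequency and is partly capacitive, so the quoted values may not hold across 1–100 Hz. If the specification means 10 kΩ from each input to ground, the differential load is 20 kΩ and the estimates become about 28 and 20 µV. Either way, loading accounts for much or all of the gap.

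We also have an electrode beside the eye, where the electroretinogram can reach tens of microvolts. It could supply a good part of channel one's signal, and it too would vanish without light. Even a real excess on that channel would not automatically belong to the chiasm.

So we could conclude that both montages record a flash response and that channel one reads larger on this amplifier, but not that the potential at the chiasm is larger. The likeliest reading is that the two pairs see similar voltages. To compare them properly, we should use a preamplifier with inputs of at least 10 MΩ, and move the periocular reference to a distant site to check the retinal contribution.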